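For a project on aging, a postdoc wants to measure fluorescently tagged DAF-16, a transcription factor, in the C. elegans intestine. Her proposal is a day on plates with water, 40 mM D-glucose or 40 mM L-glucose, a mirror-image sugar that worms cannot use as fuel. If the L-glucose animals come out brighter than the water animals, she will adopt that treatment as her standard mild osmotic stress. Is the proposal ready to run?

It needs one more condition. L-glucose does raise intestinal DAF-16 in C. elegans, so she should expect brighter animals, but that rise may or may not be osmotic. Elsewhere in the same worm, L-glucose acts nonosmotically. A day at 40 mM lowers a reporter for the insulin-like gene ins-1 in BAG sensory neurons, an effect shared by D-glucose and absent with equimolar sorbitol. If the intestine behaves similarly, she would build her project on a mislabeled stress.

She should prepare 40 mM sorbitol plates alongside the other three kinds, expose larvae of the same age, and image them together. Each glucose should then be compared directly with water and with sorbitol, using confidence intervals.

A similar rise on all three solutes would suggest osmolarity, to be confirmed with a chemically unrelated solute. An L-glucose rise that exceeds both water and sorbitol would disqualify it as a purely osmotic treatment. She should run the four conditions first and choose her standard stress from that comparison.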